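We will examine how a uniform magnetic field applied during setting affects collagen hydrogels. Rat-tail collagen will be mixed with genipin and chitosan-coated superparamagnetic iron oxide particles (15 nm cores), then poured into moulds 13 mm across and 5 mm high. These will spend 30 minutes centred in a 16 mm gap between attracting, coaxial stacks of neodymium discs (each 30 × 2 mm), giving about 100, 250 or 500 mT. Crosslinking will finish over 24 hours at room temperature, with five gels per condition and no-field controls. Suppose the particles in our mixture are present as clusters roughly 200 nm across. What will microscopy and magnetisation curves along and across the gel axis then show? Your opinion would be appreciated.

Expect chains of clusters parallel to the gel axis throughout the field-treated gels, and randomly arranged clusters in controls. Magnetisation should rise more steeply along the axis than across it, reaching the same saturation with little or no hysteresis. Controls should be nearly isotropic after shape correction.

A magnetised 200 nm cluster attracts a touching neighbour with roughly hundreds of times the thermal energy, so chains form while the mixture is fluid and are trapped as it sets. The particles are already well towards saturation at 100 mT, so stronger fields should add only modestly.

Could field gradients drag the particles aside instead? The mould is centred between faces more than twice its width, where the opposing gradients largely cancel, leaving variation of roughly 10% or less. Even at around 10 T/m near the rim, assuming ten times water's viscosity, a cluster drifts only roughly 0.4 mm in 30 minutes. Chains move somewhat faster, but gelation arrests them, and most of the gel sees weaker gradients. Treating the field as approximately uniform is reasonable.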